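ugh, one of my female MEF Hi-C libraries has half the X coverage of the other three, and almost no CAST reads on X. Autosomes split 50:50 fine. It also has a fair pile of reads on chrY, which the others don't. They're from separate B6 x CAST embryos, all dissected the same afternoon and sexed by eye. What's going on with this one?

That embryo was almost certainly male. With a B6 mother and a CAST father, a son gets a single B6 X and a CAST Y, which gives exactly what you see: half the X coverage, almost no CAST reads on X, reads on chrY and 50:50 autosomes. Sexing by eye is easy to get wrong at the stage used for MEFs. The few CAST calls left on X are probably sequencing or mapping errors, plus the pseudoautosomal region.

To confirm it, run a sexing PCR on leftover cells, DNA or embryo tissue, using Sry with an autosomal control, or Kdm5c/Kdm5d, which gives two bands in males and one in females. Include known male and female DNA, and test all four lines. Quicker still, check that your Y reads cover genes such as Ddx3y, Eif2s3y, Uty and Kdm5d at MAPQ 30 or above, since Y repeats can attract stray reads. Losing the CAST X in culture would explain the X results, but not the Y.

If the original embryo tissue tests female, look for a swap with a male line or library. A male and female mixture would leave an appreciable CAST fraction on X, so that fits poorly.

Leave this library out of the female X analysis, since it has no inactive X. Three females are still a reasonable set, and if you need a fourth, genotype another frozen prep before deriving more. Keep the male data, though. It gives you a pure active X map, and its CAST fraction on X, outside the pseudoautosomal region, estimates how often you misassign B6 reads. The autosomes are usable too, provided you note the sex difference.

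Next time, save a scrap of yolk sac or tail from each embryo and run the PCR while the cells grow, keeping each prep separate until you have the result.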